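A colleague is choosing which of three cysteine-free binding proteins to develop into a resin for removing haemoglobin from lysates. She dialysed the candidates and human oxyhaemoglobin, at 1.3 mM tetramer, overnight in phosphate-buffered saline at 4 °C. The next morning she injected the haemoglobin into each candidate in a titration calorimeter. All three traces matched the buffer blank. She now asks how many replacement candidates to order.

She should order none yet, because all three negatives may be false. Millimolar oxyhaemoglobin dialysed overnight without reductant can lose binding even in the cold, probably because autoxidation releases oxidants that damage protein surfaces. She should dialyse fresh proteins against buffer containing fresh 1 mM β-mercaptoethanol and repeat, using that dialysate for the blank. Treating the old samples may not restore them. Alternatively, she can promptly inject each candidate into freshly gel-filtered haemoglobin at 20–40 μM. The evidence for this precaution is limited, so the repeat should decide which candidates survive.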